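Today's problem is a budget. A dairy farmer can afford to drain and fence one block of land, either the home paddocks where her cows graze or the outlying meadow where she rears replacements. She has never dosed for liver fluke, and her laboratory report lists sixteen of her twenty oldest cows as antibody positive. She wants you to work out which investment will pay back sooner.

Most people would start costing the home paddocks. But those cows may have been infected as heifers, and a few surviving flukes can apparently keep much of an untreated herd positive for years. She could drain the wrong land.

First, plot numerical antibody levels by age and test faeces. Moderate, falling levels with hardly any eggs suggest leftover heifer infection. High levels into old age, strong coproantigen and several egg shedders suggest adult reinfection. Evidence for these patterns is limited, so see whether negative cows grazing only the home paddocks seroconvert. Then calculate payback.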